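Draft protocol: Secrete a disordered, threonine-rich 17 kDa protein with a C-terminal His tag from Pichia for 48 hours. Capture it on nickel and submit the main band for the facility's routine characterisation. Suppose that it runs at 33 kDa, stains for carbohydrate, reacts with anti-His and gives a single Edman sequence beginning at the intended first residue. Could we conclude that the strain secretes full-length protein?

Comments: Slow migration and resin binding would be weak grounds by themselves. Yeast can cut such a protein and O-glycosylate the pieces, which then run high and may copurify without a tag. For a fragment to be mistaken for the whole, however, a missing end has to go unexamined. Here the chains start in the right place, so those carrying the C-terminal tag span the entire sequence. The conclusion would stand.

1. Record the start sequence and tag blot as evidence for the two ends.
2. Report secretion of full-length protein with an apparent mass of 33 kDa.
3. Continue with the purification as drafted.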